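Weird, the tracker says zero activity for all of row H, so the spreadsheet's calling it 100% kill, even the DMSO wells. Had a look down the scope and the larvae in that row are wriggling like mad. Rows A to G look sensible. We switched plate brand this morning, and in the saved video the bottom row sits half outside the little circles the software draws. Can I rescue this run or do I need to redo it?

You can probably rescue it, because you have the video. The new plate's wells aren't lining up with the tracking circles, so the zeros in row H are almost certainly a measurement error. Copy the original files, redraw or shift the grid to fit the new plate, and reanalyse the recording.

Do that for the whole plate. If the spacing or position is slightly off, rows F and G could be partly clipped too, giving believable numbers that overstate kill. Check that the circles fit in all four corners, then confirm that the row H DMSO wells read about the same as the other controls and that a few treated wells match what you see in the video. Recalculate all the percentages afterwards, since those zeros may have dragged down your control average.

If row H still reads exactly zero with the circles in place, check that it's enabled in the plate layout and exported to the right spreadsheet cells, then look for glare or poor focus along that edge.

If the software can't reanalyse saved video, or the wells are cut off by the edge of the frame, realign and read the plate again now, noting the later time. Failing that, mark row H as missing and repeat just those treatments with fresh controls, keeping the other rows if their circles fit.

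Save the corrected grid under the new plate's name, and have the spreadsheet flag any DMSO well with near-zero activity so this gets caught straight away next time.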